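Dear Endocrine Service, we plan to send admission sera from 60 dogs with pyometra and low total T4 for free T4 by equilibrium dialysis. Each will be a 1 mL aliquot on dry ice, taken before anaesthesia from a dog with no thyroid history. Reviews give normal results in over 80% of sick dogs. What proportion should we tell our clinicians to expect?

Dear colleagues, your samples will have been screened before they reach us, and the reviews describe unscreened patients. If a screen holds back those who would almost all test normal, the remainder will do worse than the advertised average. You will be holding back dogs with normal total T4, so clinicians promised 80% may see more low results than expected and blame the thyroid.

For now, tell them 41% to 97% in euthyroid dogs with low total T4. Some laboratories find nearly all normal and others about half. The cause hasn't been identified, although the proportion can move considerably when measurement conditions change.

To find where you stand, send us your illness severity criteria and request our figures for matching dogs on the current kit. If there are too few, pilot your first samples with us, thawed only once. Please also tell the clinicians that a low free T4 at admission is insufficient to diagnose hypothyroidism. Those dogs need total and free T4 repeated when they are well, two to four weeks after going home.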